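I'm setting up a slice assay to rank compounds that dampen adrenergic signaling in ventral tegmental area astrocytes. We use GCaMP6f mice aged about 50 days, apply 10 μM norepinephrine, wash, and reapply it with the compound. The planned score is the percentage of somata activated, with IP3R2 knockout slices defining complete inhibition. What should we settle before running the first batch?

Settle both ends of your scale first. At the top, check that untreated wild-type somata respond in your hands. Almost all can at 10 μM, but other laboratories' experience is mixed, with no established explanation. Hippocampal slices provide a positive control if yours stay quiet.

At the bottom, knockouts may be far from fully inhibited. Roughly nine tenths of their somata could still activate, trading large oscillations for a low, lasting rise with about a third of the height and half the area. Those estimates rest on little evidence, so inspect your own knockout traces. A compound with a similarly large effect could look inactive by your percentage score.

Convert fluorescence to (F − F0)/F0, taking F0 before the drug. Measure maximum and area in the minute following onset, and note the shape. For each measure, divide the second response by the first and compare that ratio with vehicle-treated slices. For your inhibition reference, try 10 μM prazosin in wild types, and verify that blocking α1 receptors nearly abolishes their response.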